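A bacteriophage gripping the sugar coat of a human cell can hang on through an acid wash harsh enough to damage the cell. Break that cell open, count the phage, and the hanger-on is recorded as having entered. You need excess soluble sugar to coax it off first.

Microscopists face something similar with two kinds of membrane pit. A protein at the edge of a clathrin pit blurs into an adjacent caveola and is assigned to it, unless clathrin is labelled separately. Both methods turn being near into being within.

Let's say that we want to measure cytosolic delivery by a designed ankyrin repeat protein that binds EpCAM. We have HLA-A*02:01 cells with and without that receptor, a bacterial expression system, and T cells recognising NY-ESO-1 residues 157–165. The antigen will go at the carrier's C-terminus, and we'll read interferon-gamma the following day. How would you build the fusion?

Again our detector has no view of the boundary being crossed, so mere proximity could masquerade as passage. A fusion that binds surface MHC-I directly would be our clinging phage, and the T cell our microscope, unable to separate two origins. We would overrate the carrier.

We have an option those experimenters lack, which is to build a probe that needs processing inside. With antibody carriers, an epitope ending at its C-terminal anchor can load from outside. A native extension prevents that, but must reach seven residues to allow presentation, with 13–16 preferable. Those figures rest on one epitope, so ours needs checking.

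Begin with residues 142–178, giving 15 upstream and 13 downstream, and make a few other tail lengths. At 0.2–1 µM, compare 3 hours at 4 °C with 18 hours at 37 °C. Take the strongest construct that works only in the warm, and confirm that it gives background on the cells lacking EpCAM.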